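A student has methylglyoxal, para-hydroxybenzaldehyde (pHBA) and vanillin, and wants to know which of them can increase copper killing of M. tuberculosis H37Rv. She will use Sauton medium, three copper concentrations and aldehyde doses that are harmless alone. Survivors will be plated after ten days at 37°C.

**1. What would most people try first, and why does it fall short?**

Most would pretreat with all three compounds, since identical handling seems fair. That suits pHBA. However, working experience shows that methylglyoxal given in advance leaves more survivors than copper alone, so she could label a real sensitizer protective. Adding everything with copper is no cure, because pHBA then seems to reduce killing.

**2. When should the two familiar compounds go in?**

She should add pHBA at 1.2 mM, 24 hours before copper, and freshly diluted methylglyoxal at the moment of copper addition. Each increases killing that way. Untreated, copper-only and aldehyde-only cultures should follow the same timetable.

**3. What must she do before calling vanillin inactive?**

Its resemblance to pHBA does not establish its timing. She should divide one culture, give vanillin a day early or with partly lethal copper, and start copper in both portions together. Each needs its own controls and independent repeats. She should report both and keep any schedule that lowers survival below copper alone. If both fail, she should verify that copper-only survivors are countable, then try other doses and intervals.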